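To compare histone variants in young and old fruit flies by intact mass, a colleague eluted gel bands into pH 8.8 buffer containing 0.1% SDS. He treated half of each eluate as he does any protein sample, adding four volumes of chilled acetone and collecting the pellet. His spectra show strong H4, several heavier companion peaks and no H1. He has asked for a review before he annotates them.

Hold off on annotation. Acetone precipitation from basic SDS can erase the H1 signal and generate artificial peaks at +98 Da intervals, so check the companions' spacing. A colder or faster repeat is no reliable cure.

Bring the remaining halves to about 25% trichloroacetic acid with one-third volume of 100% (w/v) stock. Ice them for 30 minutes and centrifuge. Reserve cold acetone for washing the acidified pellets twice, and remove it completely before adding basic buffer. This should preserve H1, which a five-histone standard processed alongside can confirm.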